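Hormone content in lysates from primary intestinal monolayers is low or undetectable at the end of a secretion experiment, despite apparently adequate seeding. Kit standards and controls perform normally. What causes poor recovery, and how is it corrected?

The likeliest cause is that cells were lost before lysis, followed by incomplete extraction and peptide degradation. Normal kit controls don't test any of these, or the effect of lysis buffer on the assay.

- Monolayers detach easily during washes. Inspect them before washing and before lysis, and if they are thinning, use fresh coating, gentle pipetting and warm buffer containing calcium and magnesium. Crypts may lift without magnesium even when calcium is present, probably because integrins need it, so if your wash or stimulation buffer omits it, check whether 1.2 mM keeps them attached.
- Extraction may be incomplete. Use about 200 to 250 µL of cold detergent buffer per well of a 24-well plate, freeze and thaw once, scrape and clarify. Acid extraction is a good fallback for many gut peptides.
- Peptides degrade or stick to plastic. Work on ice with fresh protease inhibitors, adding a DPP-4 inhibitor for active GLP-1 or GIP, and store in low-binding tubes at minus 80 °C.
- Detergent or acid can suppress the assay. Dilute or neutralise samples, and match the standards' buffer to them.
- Endocrine cells may be scarce despite good seeding. Check that the gut region suits the hormone, and assay within a day or two.

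To separate these, lyse one well before any assay washes and another afterwards, measuring protein and hormone. A fall in both indicates cell loss. Also spike standard into lysate and run serial dilutions, where poor recovery that improves on dilution indicates interference. If recovery is good but both wells are low, compare acid extraction and stain for the hormone.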